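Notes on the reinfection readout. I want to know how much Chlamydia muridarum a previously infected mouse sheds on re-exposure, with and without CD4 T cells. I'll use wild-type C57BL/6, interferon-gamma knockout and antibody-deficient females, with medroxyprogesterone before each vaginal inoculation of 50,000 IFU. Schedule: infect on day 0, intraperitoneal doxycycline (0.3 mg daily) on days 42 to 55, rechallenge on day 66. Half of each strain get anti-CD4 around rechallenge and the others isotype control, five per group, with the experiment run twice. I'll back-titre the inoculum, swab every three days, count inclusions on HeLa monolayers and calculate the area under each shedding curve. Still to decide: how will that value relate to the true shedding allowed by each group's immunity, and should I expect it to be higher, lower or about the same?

Inclusion counts measure viable organisms recovered on a swab, so the area under the curve is an index of infectious shedding. Swabs collect only part of what is present, but that sampling loss applies to every group.

Leftover doxycycline could push the value down by suppressing the challenge and making the mice look more immune than they are. That would require inhibitory concentrations to persist from day 55 to day 66. Its half-life in mice is a few hours, and even allowing a generous twelve hours, eleven days gives 22 half-lives, leaving less than a millionth. That is far too little to affect growth in the mouse or on the HeLa cells. The course serves to clear lingering primary infection, which matters most in the interferon-gamma knockouts.

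The measured value should therefore be about the same as the shedding each group's immunity allows, on the scale of swab recovery. Keep the schedule, calculate each mouse's area over the same days, and compare anti-CD4 with isotype within each strain, including experiment as a blocking factor.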